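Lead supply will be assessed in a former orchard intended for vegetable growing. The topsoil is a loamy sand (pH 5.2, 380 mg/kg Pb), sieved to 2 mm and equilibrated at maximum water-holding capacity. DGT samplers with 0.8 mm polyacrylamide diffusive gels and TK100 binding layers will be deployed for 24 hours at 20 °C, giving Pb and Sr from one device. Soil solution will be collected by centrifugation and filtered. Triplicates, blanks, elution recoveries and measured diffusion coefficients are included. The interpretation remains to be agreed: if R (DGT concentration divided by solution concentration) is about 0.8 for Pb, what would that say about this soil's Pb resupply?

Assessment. An R near 0.8 after 24 hours would conventionally indicate well-sustained supply. Diffusion through pore water alone would give roughly 0.1 or less, so the solid phase must be replacing Pb almost as quickly as the sampler removes it. The issue is whether that release belongs to the soil at its own pH.

Organic complexes and colloids passing the filter would raise measured solution Pb more than DGT uptake, lowering R, so they cannot readily explain a high value. Competition from calcium for the binding layer would likewise reduce uptake. Wetting to maximum capacity eases diffusion and could eventually dissolve manganese oxides, but both measurements share that treatment, which mainly limits extrapolation to drier beds.

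The binding material is harder to dismiss. TK100 combines a crown ether with di(2-ethylhexyl)phosphoric acid, a liquid cation exchanger. In its acid form it releases protons as it takes up cations, including calcium, which is far more abundant than Pb. Those protons can cross the gel into the same thin layer of soil that supplies the sampler. A loamy sand at pH 5.2 has no carbonate reserve and probably little other buffering, and a fall of a few tenths of a unit could appreciably increase dissolved Pb from a 380 mg/kg stock, likely old lead arsenate residue. The centrifuged solution never experiences that acid, so only the numerator would rise. Blanks, recoveries and diffusion coefficients measured in stirred solution would not reveal this.

A value of 0.8 should therefore be read as an upper estimate of resupply, insufficient by itself to establish that this soil sustains Pb rapidly. Local acidification is a credible risk, although its size is uncertain and depends on how the resin was conditioned. One addition is warranted: parallel Chelex samplers with identical diffusive gels on the same paste. A similar R would support sustained resupply, whereas a markedly lower one would point to mobilisation by TK100 and should be used for the Pb assessment.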